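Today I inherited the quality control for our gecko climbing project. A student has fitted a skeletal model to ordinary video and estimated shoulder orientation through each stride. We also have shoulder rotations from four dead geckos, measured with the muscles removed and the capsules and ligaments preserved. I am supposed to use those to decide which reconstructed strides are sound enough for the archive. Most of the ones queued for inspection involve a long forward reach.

I could delete everything beyond the dissected shoulders' range, but I might be deleting real climbing. Removing muscle frees a joint without guaranteeing that a few gently handled specimens cover what living animals do. Salamander hips can go some 20° farther in life. That estimate is tentative and may not transfer to geckos, so I need a direct check.

My priority is to obtain biplanar X-ray footage of climbing and compare bone orientations across the whole stride. Until then, doubtful reaches get a flag and stay in the archive.

For each flag, I will record the smallest value of arccos((trace(AᵀB) − 1)/2) between the fitted rotation matrix A and any cadaver matrix B. Then I will score each dead gecko against the remaining three in the same way. If real shoulders stray as far as the reconstructed reaches do, I have no grounds for deletion. All four might also have been stopped early, which this comparison would hide, so I will read the torque logs.

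I can still discard fits that bury the humerus in the socket, pull it free, or vastly exceed plausible individual differences.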